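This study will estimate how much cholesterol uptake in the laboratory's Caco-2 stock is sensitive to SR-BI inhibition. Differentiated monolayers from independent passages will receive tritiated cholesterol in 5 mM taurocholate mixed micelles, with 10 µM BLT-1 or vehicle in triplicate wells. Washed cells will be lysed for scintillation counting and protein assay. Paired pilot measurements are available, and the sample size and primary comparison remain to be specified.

The counts arise from cholesterol that leaves the micelles and remains with the cells after washing. Such measurements can miss SR-BI when the tracer behaves unlike cholesterol. In particular, micellar 22-NBD-cholesterol can be unaffected by a BLT-1 treatment that more than halves uptake of 21-methylpyrenyl-cholesterol, and replication cannot repair that. Nor is NBD automatically a passive control, given its possible sensitivity to high-dose ezetimibe in Caco-2 and to SR-BI deletion in mouse macrophages.

Here the tracer is radiolabelled cholesterol, which depends on its carrier. The conventional analysis will therefore proceed.

Counts will be corrected for background, divided by protein and averaged across triplicates. Each passage will contribute d = ln(BLT-1/vehicle). The pilot standard deviation of d will determine the passages needed to detect a 30% reduction with 90% power at a two-sided 5% level. A one-sample t test will compare d with zero, and inhibition will be reported as 100 × [1 − exp(mean d)] with its 95% interval.

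Because findings are not uniform across laboratories, the analyst will check the target effect against the pilot. A null result will prompt checks of inhibitor activity and receptor expression.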